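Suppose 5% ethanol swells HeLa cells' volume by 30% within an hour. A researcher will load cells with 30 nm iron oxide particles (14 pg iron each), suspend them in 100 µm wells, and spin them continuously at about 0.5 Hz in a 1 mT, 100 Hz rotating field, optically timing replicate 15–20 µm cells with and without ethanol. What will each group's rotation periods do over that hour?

The obvious expectation is that the ethanol-treated cells will slow while the controls keep a steady pace. A cell turning at 0.5 Hz in a 100 Hz field experiences a nearly constant average magnetic torque, balanced by viscous drag. For a roughly spherical cell, the period is proportional to the medium's viscosity times the cell's volume. Swelling adds water without changing the iron content, so 30% more volume means a 30% longer period.

This could be undone if an hour of spinning itself injured the cells, because both groups might then swell or bleb. The two plausible routes are fluid shear and particle heating.

At 0.5 Hz the angular speed is about 3 radians per second. The surface shear stress on a rotating sphere is about three times viscosity times angular speed, which gives roughly 0.01 Pa. That is about a hundredth of what cells lining arteries routinely experience, and far below what damages membranes. The well is several cell diameters wide, so its side walls add little.

Heating is smaller still. Magnetic hyperthermia typically uses hundreds of kilohertz and fields of 10 mT or more. At 100 Hz and 1 mT, particles containing 14 pg of iron can dissipate roughly a picowatt at most. The surrounding water carries that away with a temperature rise well under a millionth of a degree. Neither route comes close to injuring a cell, and both groups are spun alike.

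The straightforward expectation therefore holds. Control periods will stay near 2 seconds, with each cell's exact value depending on its size and loading. Ethanol-treated periods will lengthen by about 30% from their starting values in the ethanol medium, which is slightly more viscous throughout. A treated cell starting at 2.0 seconds will reach about 2.6 seconds by the end of the hour.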